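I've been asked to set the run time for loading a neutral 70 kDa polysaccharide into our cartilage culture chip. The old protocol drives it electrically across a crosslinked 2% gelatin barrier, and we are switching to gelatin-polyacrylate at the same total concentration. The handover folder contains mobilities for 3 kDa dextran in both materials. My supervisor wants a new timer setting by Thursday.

The tracer is over twenty times lighter than our cargo. Scaling the old time by its mobility ratio assumes that both barriers treat size alike, but equal polymer content doesn't guarantee equal pores. Across this size range, gelatin can lose about half its apparent mobility while the anionic blend gains about half. My scaled time could therefore be three times too long.

That estimate rests on little evidence, and findings vary among labs, so I need my own measurements. I'll run 3, 10 and 70 kDa neutral dextrans in three channels of each gel, using our culture medium because serum can slow transport.

For each gel, I'll get the field from E = IR/L, using current, measured resistance and channel length. I'll record front speed with power on, then equally long with power off, and calculate μ = (v_on − v_off)/E.

For barrier thickness d, the driven crossing time is roughly d/(μE). I'll use the blend's 70 kDa mobility and its operating field, then confirm arrival with the actual cargo.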